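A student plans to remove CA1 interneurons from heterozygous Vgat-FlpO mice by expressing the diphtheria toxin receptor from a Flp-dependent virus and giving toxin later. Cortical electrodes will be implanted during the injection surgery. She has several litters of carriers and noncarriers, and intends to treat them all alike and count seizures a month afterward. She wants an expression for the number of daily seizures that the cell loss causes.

Randomize the carriers themselves to ablation or control, with identical surgery. The reason follows from the sources of a recorded seizure rate.

As a simple model, write the expected daily rate in week w as

R(w) = S + G + D(w) + A(w).

Here S is the background in operated noncarriers, G is the extra background in operated carriers, D is drift since baseline, and A is the ablation effect.

Even with equal drift, ablated carriers minus noncarriers gives G + A(w). She cannot assume that G is zero, because injected, implanted Vgat-FlpO heterozygotes can seize without ablation, possibly more than half of them. A month after ablation, background could account for most seizures. Histology measures neither term. Evidence about G is thin and may reflect one colony's peculiarities, so she must measure her own background.

Subtracting each carrier's baseline removes S + G. This leaves D(w) + A(w) in ablated carriers and D(w) in control carriers. Randomization makes the expected drift equal, so

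A(w) = mean change in ablated carriers − mean change in control carriers.

The procedure follows from this formula.

1. Controls must capture effects of the virus and the dosing, so include receptor-expressing carriers given saline and reporter-expressing carriers given toxin. Report noncarriers separately.
2. The subtraction needs a baseline, so allow two weeks of recovery and record at least one week of continuous video-EEG.
3. Independent seizures at daily rate r are missed over T days with probability exp(−rT). Extend the baseline for rare or clustered events.
4. A(w) can peak in the first week, so record through ablation and at least four weeks afterward, estimating weekly frequencies.
5. Additivity is an assumption, so check whether baseline predicts response, and confirm that controls stay stable.

With baseline seizures, a positive A shows at most worsened epilepsy. Late values may also include consequences of early prolonged seizures.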